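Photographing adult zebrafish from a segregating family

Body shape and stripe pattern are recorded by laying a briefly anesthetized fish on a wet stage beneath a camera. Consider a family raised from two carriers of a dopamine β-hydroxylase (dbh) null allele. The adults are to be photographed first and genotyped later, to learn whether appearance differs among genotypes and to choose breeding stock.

Anesthetize the entire family in buffered tricaine at 0.08 mg/ml, using 2 ml of 4 mg/ml stock per 100 ml of finished bath. Adult nulls survive this strength, whereas the conventional 0.16 mg/ml often kills them. Because they look ordinary, the reduction must apply from the first animal; a change prompted by a death comes too late. Expect slower induction and leave the concentration alone. The value rests on experience in a single laboratory, so record recovery by genotype. Choose heterozygotes as breeders, since mating is also occasionally fatal to nulls.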